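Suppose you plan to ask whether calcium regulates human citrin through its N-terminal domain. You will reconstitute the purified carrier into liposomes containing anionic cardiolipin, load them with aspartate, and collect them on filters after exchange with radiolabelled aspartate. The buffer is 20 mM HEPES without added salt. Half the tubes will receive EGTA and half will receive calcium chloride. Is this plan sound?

Most people start with this pair of tubes, but it misleads. Under these conditions citrin needs cations, so EGTA can abolish exchange and calcium restores it even without the sensor domain. Why it needs them is unsettled.

1. Reconstitute with 5 mM EGTA and 3 mM MgCl₂, because magnesium supports full transport without calcium.
2. Put about 1.5 mM free magnesium in every assay tube, with 5 mM EGTA and 20 mM HEPES, pH 7.4. This is the essential change, although the amount required is not established.
3. Compare no added calcium with 1 mM free calcium, about 6 mM total. Match pH and free magnesium, because binding to EGTA shifts both.
4. Run a sensor-free construct in both buffers, since any response it shows does not need the sensor. Confirm its activity, as truncation can lower it.
5. Include a folded calcium-site mutant. Full activity argues against magnesium merely filling that site.

If calcium still stimulates, raise the magnesium. Claim sensor regulation only if the response persists and the active sensor-free construct lacks it.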